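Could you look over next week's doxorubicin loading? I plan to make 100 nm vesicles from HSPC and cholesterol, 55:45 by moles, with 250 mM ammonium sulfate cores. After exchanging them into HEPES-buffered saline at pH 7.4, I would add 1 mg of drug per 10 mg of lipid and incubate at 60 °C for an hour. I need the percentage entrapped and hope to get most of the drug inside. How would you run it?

Your conditions are right for these vesicles. Heating is a problem for Span/cholesterol niosomes containing a co-surfactant, which entrap less doxorubicin at 60 °C than at room temperature. Your membrane is made of HSPC, a rigid phospholipid with a transition in the low to mid 50s Celsius. Such liposomes are known to admit doxorubicin and load efficiently above that transition, whereas an hour on the bench would leave them underloaded.

1. Dissolve the HSPC and cholesterol in chloroform, evaporate to a thin film, and remove residual solvent under vacuum.
2. Hydrate in 250 mM ammonium sulfate at about 65 °C, mixing until the film has dispersed.
3. Extrude through 100 nm filters with the extruder at the same temperature, then check the size by light scattering.
4. Cool the liposomes and pass them through a gel filtration column equilibrated in your HEPES-buffered saline. Removing the external ammonium sulfate creates the gradient.
5. Measure the recovered lipid so that column losses do not distort your ratio. Warm the suspension to 60 °C and add doxorubicin at 1:10 by mass.
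6. Hold at 60 °C for the hour, shielded from light and with occasional mixing, then cool to room temperature.
7. Reserve an aliquot for total drug. Run a known volume through a fresh column and collect the liposome fraction, leaving the free drug behind.
8. Dissolve samples of both in acidified isopropanol and read near 480 nm against standards in the same solvent.
9. Correct for dilution and fraction volume. Entrapment (%) is 100 × the mass of drug in the liposome fraction divided by the mass applied to the column.

You can expect the large majority of the drug to end up inside. Go ahead at 60 °C and pH 7.4 as you planned.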